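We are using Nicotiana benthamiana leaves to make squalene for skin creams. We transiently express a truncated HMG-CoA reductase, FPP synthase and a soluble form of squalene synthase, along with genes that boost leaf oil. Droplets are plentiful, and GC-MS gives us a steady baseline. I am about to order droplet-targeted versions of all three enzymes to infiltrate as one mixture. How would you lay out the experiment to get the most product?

Order them separately, and keep your untargeted versions. Proteins on droplets seem to crowd one another, so the full mixture might underperform one good fusion, and you could not tell crowding from an enzyme that dislikes its tag.

I would start with four treatments, each containing the whole pathway. One has no anchors. Two anchor only squalene synthase, facing inward or toward the cytosol. It goes first because FPP is the most hydrophobic of your substrates, although its charge makes the better orientation uncertain. The fourth anchors only the reductase, facing the cytosol so that its soluble substrate can reach it.

Match Agrobacterium doses and randomize treatments across leaves on several plants. Image the fusions with a droplet stain, and check orientation by proteinase K treatment of gentle lysates, where inward cargo should survive.

If both enzymes benefit, pair their best fusions and blot for any drop in abundance. Findings differ between labs, and in leaves a combination may do as well or slightly better. Infiltrate it beside your best single fusion and keep it only if it wins.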